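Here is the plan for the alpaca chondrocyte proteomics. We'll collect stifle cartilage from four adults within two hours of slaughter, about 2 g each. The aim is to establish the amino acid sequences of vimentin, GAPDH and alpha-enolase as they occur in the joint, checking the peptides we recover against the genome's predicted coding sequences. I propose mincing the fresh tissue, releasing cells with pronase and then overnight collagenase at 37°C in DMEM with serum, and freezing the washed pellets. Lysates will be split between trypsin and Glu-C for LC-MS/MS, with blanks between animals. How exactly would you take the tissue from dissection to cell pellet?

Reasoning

The first thing I wonder about is the overnight digestion. Chondrocytes stripped of matrix and held in warm, oxygenated medium will change their expression, and glycolytic enzymes and vimentin could well shift in abundance or modification. That would matter if you were measuring levels or phosphorylation in the joint. But you want amino acid sequences, and a night in culture should not rewrite those. All three proteins should remain abundant, and removing the collagen and aggrecan will help your coverage.

Could the proteases damage them? Pronase and collagenase act outside intact cells, so your targets are largely protected, and washing removes most residual enzyme. Serum gives me slightly more pause, since bovine peptides from conserved proteins could masquerade as alpaca variants. However, these three are minor in serum and plentiful in the cells, so after washing I expect little interference, and the usual contaminant search should handle it. Two grams should also yield ample cells, probably millions.

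So I would open each joint cleanly, shave cartilage without entering bone or including synovium, rinse in PBS with antibiotics, and mince to about 1 to 2 mm while keeping it wet. Digest each animal separately in about 20 mL of DMEM with 2 mg/mL pronase for an hour at 37°C. Wash, then add 20 mL of roughly 1 mg/mL collagenase II in DMEM with 5% serum and antibiotics, and agitate gently for 14 to 16 hours. Pass through a 70 micron strainer, spin at 400 g for ten minutes, and wash three times in cold PBS, counting cells and checking viability before the last spin. Remove the liquid, snap freeze, and store at minus 80°C.

I am fairly confident that this ordinary isolation suits your sequencing aim, so go ahead as proposed.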